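Heat-killed bacteria are meant to feed nematodes in lifespan experiments without metabolising the compounds under test. But dilute that food modestly and larvae may never mature, probably because heating has destroyed nutrients. Those worms are perfectly capable of adulthood. Where an organism stops can tell you more about its rations than its potential.

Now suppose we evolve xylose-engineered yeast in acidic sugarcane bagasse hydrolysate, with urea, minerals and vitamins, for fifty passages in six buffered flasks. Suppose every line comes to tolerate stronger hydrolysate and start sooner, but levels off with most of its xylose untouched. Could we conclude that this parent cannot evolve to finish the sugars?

Notice that every attempt shares one basic diet, so a nutritional ceiling would look just like an inherited one. The mineral recipe is our diluted food, and the xylose phase, coming last, is our adulthood. Lines that never get there probably face no selection to improve it, and we might abandon a good parent.

So no, we couldn't. In sulfite liquor, mineral-only evolution can end this way, while some lines evolved with yeast extract later consume xylose even on minerals. For bagasse, that's a suspicion to test, and merely enriching the final isolates won't settle it. Evolve again from the parent, giving most lines 10 g/L yeast extract and restarting at OD600 0.1 or less. Then screen in concentrated mineral-supplemented hydrolysate. If the regime was the obstacle, some extract-evolved isolates should consume the xylose.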